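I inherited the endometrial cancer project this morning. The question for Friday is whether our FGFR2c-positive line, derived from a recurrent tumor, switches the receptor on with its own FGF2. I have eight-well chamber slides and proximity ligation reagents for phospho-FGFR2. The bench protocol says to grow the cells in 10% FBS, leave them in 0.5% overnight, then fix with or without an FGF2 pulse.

A quick run could have me reporting "no loop" after I had shut it down myself. A night in low serum can deplete the cells' FGF2 while leaving the receptor responsive, so a bright pulsed well wouldn't warn me.

My main slides will therefore spend those 16 hours in fresh 10% FBS, with 0.5% slides alongside. Both sets get 5 µg/mL heparan sulfate and four final 30-minute treatments: vehicle, FGF2 at 10 ng/mL, infigratinib at 300 nM, and the combination. I'll count puncta per nucleus and include single-antibody controls. Above all, I need FGF2 staining in unpulsed wells at both serum levels.

If ligand and inhibitor-sensitive signal are present in full serum and drop together overnight, starvation probably hid a loop. The pulse may add little in full serum if activation is already near its ceiling. Neutralization and FGF2 knockdown must follow, since serum could be contributing.

I shouldn't assume the outcome. This effect rests on one line, and other labs see FGF loops survive starvation in different cells. The paired slides will tell me about ours.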